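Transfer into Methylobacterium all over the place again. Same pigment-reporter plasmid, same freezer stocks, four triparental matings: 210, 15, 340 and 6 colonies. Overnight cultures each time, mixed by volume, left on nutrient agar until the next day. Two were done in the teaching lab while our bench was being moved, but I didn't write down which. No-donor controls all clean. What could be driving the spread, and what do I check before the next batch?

My best bet is the state and ratio of the cultures. Methylobacterium grows slowly and often clumps, so an overnight culture can be barely started or well grown, and mixing by volume passes that variation on. Next comes mating temperature or duration, especially with the room change, then plate dryness. Two high and two low counts make the teaching lab tempting, but you can't assign them retrospectively. Clean controls argue against spontaneous resistance.

Before the next batch, put a thermometer where the plates sat in each room, and check the dates for differences in media batches. Restreak donor and helper on their antibiotics.

Then start the recipient from a fresh plate early enough to harvest at an OD600 around 0.5, and subculture both E. coli strains to a similar density. Wash off antibiotics, disperse clumps and mix by OD, starting at about 4:1:1 recipient to donor to helper. Spot equal volumes and mate at 30°C for a fixed 18 to 20 hours.

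Split one mixture into triplicate spots in each room, and count viable recipients as well as transconjugants. A room difference implicates incubation, while agreement suggests culture preparation, which independent cultures on another day will test. If replicate spots disagree, look at scraping and resuspension. Count on the same day each time, since colonies and pigment develop slowly.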